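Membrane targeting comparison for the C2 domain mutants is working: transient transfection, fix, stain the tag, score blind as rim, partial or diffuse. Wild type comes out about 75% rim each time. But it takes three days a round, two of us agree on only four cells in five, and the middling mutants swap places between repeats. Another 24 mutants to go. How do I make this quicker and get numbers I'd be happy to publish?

Replace blind scoring with an automated membrane-to-cytosol ratio for each cell, since three categories cannot rank middling mutants reliably. Measure it live if you can. Fixing and permeabilizing can wash out cytosolic protein, making weak binders look normal, or strip real rim signal, even when wild type is reproducible and some mutants look diffuse.

Not every protein is affected, so first image GFP fusions of wild type, a binding-dead mutant and two middling mutants live and after processing. If the ratios agree, staining is reasonable for screening, but confirm live before calling a residue required or dispensable. Otherwise, reclone the set. Live GFP fusions with cytosolic mCherry eliminate staining, and are also better if targeting depends on a calcium stimulus.

Use glass-bottom 96-well plates, with three wells per construct and wild type, a binding-dead mutant and a soluble control on every plate. All 24 then fit in one round. Reverse transfect about 50 to 100 ng per well and image or fix the next day, saving a day. Label with far-red wheat germ agglutinin. If staining, do this before permeabilizing, then add a directly conjugated tag antibody and Hoechst.

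Take confocal sections at mid-cell height with constant, unsaturated settings. Segment on the membrane stain with Cellpose or CellProfiler, subtract background, and divide tag intensity in a roughly 0.5 micron rim by that in the cytoplasm, excluding the nucleus. Plot ratio against expression and apply one expression window throughout, since overexpression can saturate binding.

Collect around 100 cells per construct in each of three or four independent transfections. Normalize to the plate controls, run statistics on replicate medians and show confidence intervals. Mutants that still swap places live are probably indistinguishable.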